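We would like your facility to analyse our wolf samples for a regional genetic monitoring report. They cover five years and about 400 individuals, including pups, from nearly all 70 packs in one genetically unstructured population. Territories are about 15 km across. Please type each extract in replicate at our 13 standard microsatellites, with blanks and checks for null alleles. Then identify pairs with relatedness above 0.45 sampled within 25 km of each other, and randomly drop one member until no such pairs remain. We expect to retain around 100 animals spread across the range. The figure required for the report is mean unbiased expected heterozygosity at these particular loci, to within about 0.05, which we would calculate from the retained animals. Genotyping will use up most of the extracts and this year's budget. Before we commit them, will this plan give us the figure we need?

Expected heterozygosity depends mostly on the frequencies of common alleles, which are fairly easy to estimate. A hundred wolves provide about 200 gene copies per locus. For typically variable microsatellites, that gives a standard error of roughly 0.02 at one locus and under 0.01 for the mean of thirteen. Remaining kinship will widen this somewhat. Since your report concerns these particular loci, there is no added uncertainty about how well they represent the genome.

The pruning deserves more thought, because you would choose animals using the same genotypes from which you calculate diversity. Relatedness estimates from thirteen markers are noisy, and parents and offspring or full siblings average 0.5, barely above your cutoff. You will therefore keep some close relatives and discard some unrelated animals that happen to share alleles. Removing similar animals can nudge heterozygosity upwards.

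Could that nudge approach 0.05? With territories 15 km across, your 25 km rule mainly compares packmates and neighbours, so families throughout the range should still contribute. For scale, even a sample consisting of one large sibling family loses only about a quarter of the population's expected heterozygosity. Spread across nearly 70 packs, the effect of family clustering falls to a fraction of a percent. Selection on chance resemblance adds some bias, but it acts only locally, with the discarded member chosen at random. I would expect a total shift of around 0.01, although that is a judgement rather than a calculated bound.

Allelic dropout and null alleles could distort the frequencies, but your replicates and checks address them, and the blanks cover contamination. Pooling distinct populations could inflate the figure, but yours is unstructured. Nor does pruning put the extracts at further risk, since all 400 genotypes remain on file.

I am confident that this will give you the figure to within 0.05, so send the samples and we will proceed as you have specified.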